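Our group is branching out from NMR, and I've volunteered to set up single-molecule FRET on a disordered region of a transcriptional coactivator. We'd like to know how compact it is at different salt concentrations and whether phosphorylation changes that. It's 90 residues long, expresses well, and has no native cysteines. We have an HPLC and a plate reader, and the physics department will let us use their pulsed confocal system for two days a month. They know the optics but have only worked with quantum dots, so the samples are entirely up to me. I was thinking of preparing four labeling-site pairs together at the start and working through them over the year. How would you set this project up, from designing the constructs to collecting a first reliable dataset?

Make all four constructs, but label one first and store the rest unlabeled at −80 °C, since labeled samples can deteriorate. Space cysteines 40 to 70 residues apart, avoiding phosphorylation motifs.

Reduce, desalt and label at pH 7.2 with 0.7 equivalents of Alexa 488 maleimide. Isolate singly labeled protein by reversed-phase HPLC, add threefold excess Alexa 594 maleimide, and repurify. Phosphorylate half, checking both by mass spectrometry.

Confirm the physicists have suitable lasers and filters, ideally with interleaved excitation. On day one, measure buffer, free dyes and DNA standards for corrections, then 50 to 100 pM protein with 0.001% Tween 20. On day two, cover 25 mM to 1 M salt, collecting 5,000 bursts each.

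Check anisotropy for dye sticking, and repeat with an independent labeling before expanding.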